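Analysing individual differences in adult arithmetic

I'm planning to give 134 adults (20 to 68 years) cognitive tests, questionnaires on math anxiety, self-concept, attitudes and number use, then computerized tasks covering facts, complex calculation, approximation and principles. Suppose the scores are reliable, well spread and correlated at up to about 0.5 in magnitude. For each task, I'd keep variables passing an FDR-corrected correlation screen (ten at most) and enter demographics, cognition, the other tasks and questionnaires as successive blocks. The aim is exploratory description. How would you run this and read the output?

Run the four hierarchical regressions as planned, and read them as a description of which measures share variance with each arithmetic skill and which add something distinct.

Report the full correlation matrix, then the change in R² for each block, adjusted R², and the final standardized coefficients with confidence intervals and squared semipartial correlations. Check residual plots and influential cases. With at most ten predictors, 134 participants is a reasonable sample for this.

Related tasks and questionnaires will overlap, so could their coefficients become unstable? That would require one predictor to be nearly reproducible from the others. Even if all ten correlated at 0.5, the other nine would explain only 45% of each one's variance. That gives a variance inflation factor of about 1.8, and standard errors roughly 35% larger than with independent predictors. Most of your correlations will be weaker, so you can keep the measures separate.

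Each block's increment tells you what it adds to the earlier blocks, which get credit for any shared variance. A questionnaire increment therefore means that self-reports carry information beyond demographics, cognition and other arithmetic performance. If math anxiety correlates with a task but has a small final coefficient, its association is largely shared with the other measures. Since the same data select and fit the predictors, treat fit and P values as somewhat optimistic, and present the four profiles as exploratory associations.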